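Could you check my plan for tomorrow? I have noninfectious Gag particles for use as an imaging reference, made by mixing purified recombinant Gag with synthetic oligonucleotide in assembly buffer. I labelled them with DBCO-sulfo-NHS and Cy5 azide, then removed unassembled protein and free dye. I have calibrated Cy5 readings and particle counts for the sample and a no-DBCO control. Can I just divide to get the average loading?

Yes, go ahead. That division becomes misleading when Gag particles bud from cells, since accompanying extracellular vesicles can capture most of an amine-directed label. Yours formed from purified protein in buffer, which leaves no source of vesicles.

Convert each Cy5 reading into molecules per millilitre and divide by that tube's particle concentration, measured after cleanup. Subtract the control ratio, then report the difference as mean dyes per Gag particle, with the variation between replicates. You have no reason to add a mock-vesicle comparison.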